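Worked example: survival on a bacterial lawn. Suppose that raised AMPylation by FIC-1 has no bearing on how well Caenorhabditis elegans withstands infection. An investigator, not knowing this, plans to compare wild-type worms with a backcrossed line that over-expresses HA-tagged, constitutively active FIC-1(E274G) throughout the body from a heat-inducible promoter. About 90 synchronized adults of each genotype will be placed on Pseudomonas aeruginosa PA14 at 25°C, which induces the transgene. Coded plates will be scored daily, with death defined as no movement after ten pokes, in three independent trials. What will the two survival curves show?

Think of what one of your transgenic adults goes through. It develops with the transgene largely quiet, so it reaches the assay in much the same condition as a wild-type worm. It is then moved to PA14 at 25°C, starts feeding within minutes, and begins making FIC-1(E274G) while bacteria accumulate in its intestine. Over the next few days it weakens and dies. The wild-type worm has the same transfer, temperature, lawn and daily prodding, and the inducing condition lasts throughout, so there is no recovery interval in which the comparison loses its meaning.

The one extra thing your transgenic worm experiences is the cost of making a tagged protein throughout its body. Could that shorten survival regardless of AMPylation? It would have to drain resources or disturb protein folding enough to bring death forward by a good part of a day, in an infection that kills within a few days. That is unlikely here. A temperature of 25°C is a mild stimulus for a heat-inducible promoter, the HA tag is only nine residues long, and expression is largely confined to the assay. Backcrossing also makes an unrelated background mutation an unlikely source of a difference. A catalytically inactive line would be useful for interpreting a shift if one appeared, but there is little reason to predict one.

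I also considered whether a sick transgenic worm might be sluggish enough to be called dead early. It would have to remain wholly motionless through ten pokes, which is much more than sluggishness, and daily scoring would hide small differences in that final stage.

Given that raised AMPylation has no bearing on resistance, you should see two essentially overlapping curves. Both will fall over roughly two to five days, depending on the plate conditions, with similar median survival and no reproducible difference across the three trials.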